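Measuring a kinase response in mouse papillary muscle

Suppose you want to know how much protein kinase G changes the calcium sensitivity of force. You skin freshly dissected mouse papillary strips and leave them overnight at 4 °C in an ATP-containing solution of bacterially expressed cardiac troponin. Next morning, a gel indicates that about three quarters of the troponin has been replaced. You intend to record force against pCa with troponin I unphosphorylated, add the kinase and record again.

Troponin I that enters freshly skinned muscle without phosphate does not necessarily stay that way. Kinases retained in the tissue probably act on it overnight, even in the cold and without added cAMP. Dilution predicts (1 − f) × P, where f is the fraction replaced and P is the starting phosphorylation, so these strips should carry at most about 0.5 mol Pi/mol. They may carry nearly 1, enough to lower calcium sensitivity and conceal the response.

The remedy is to dephosphorylate after exchange, immediately before measuring. Earlier treatment allows phosphate to return overnight, and kinase inhibitors leave the native protein's phosphate in place.

1. Mount the exchanged strip. Remove ATP with three washes in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT).
2. Wash three times in that buffer with 1 mM MnCl₂ and no EGTA, since the phosphatase requires free manganese.
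3. Add lambda phosphatase at 3,000 units/mL in the manganese buffer for one hour at room temperature.
4. Give three ten-minute washes in relaxing solution, set sarcomere length and record promptly.
5. Apply the kinase and compare each strip with its own baseline.

The explanation is inferred from limited work in rat, so verify it in mouse. Run Phos-tag Western blots of fresh, exchanged and treated strips, with a time-matched control lacking added kinase. From the bands carrying zero, one and two phosphates, calculate mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P), aiming below 0.1.

The enzyme also dephosphorylates myosin-binding protein C, troponin T and the regulatory light chain, so the subsequent response may involve several proteins. Omit it if you need their native phosphorylation or if troponin I phosphorylation is already low after exchange.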